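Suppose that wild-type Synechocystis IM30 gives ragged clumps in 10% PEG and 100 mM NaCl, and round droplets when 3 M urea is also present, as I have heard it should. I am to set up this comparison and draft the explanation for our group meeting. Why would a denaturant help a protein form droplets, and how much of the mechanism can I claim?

The switch is real, and it comes from disrupting the assembled state. At 3 M, urea largely dismantles IM30 barrels while the helical hairpin core survives, and the product under crowding changes from aggregates to droplets. The assembly-defective mutant IM30* makes droplets with no urea at all. Urea actually reduces that mutant's condensation, so I should not describe it as a general promoter.

Why disassembly helps is unsettled. Barrels may tie up flexible regions that would otherwise drive condensation. However, the protein also partly unfolds as it comes apart, and that could be the important change. My comparison will not separate those ideas, and round outlines will not prove that the droplets in urea are liquid.

I will prepare 32 µM wild type in 20 mM HEPES, pH 7.6, with the PEG and salt, both with and without a final 3 M urea. Urea-free IM30* goes alongside, and I will compare all three by differential interference contrast after fifteen minutes. My slide will state that disassembly permits droplets and offer the two mechanisms as possibilities.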